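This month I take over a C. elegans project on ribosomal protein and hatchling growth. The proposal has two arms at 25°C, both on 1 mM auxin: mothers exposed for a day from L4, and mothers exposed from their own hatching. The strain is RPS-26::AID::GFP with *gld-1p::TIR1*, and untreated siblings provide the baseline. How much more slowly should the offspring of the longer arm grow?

Both arms push on the same tool, one for longer than the other. That gives a graded result only if the tool has some purchase on the final quantity. Otherwise mild and severe treatments come out alike, and their agreement can look like reassuring evidence that the system is robust.

The shared tool here is the TIR1 driver. With *gld-1p*, even mothers raised on 1 mM auxin throughout life produce hatchlings with normal RPS-26. I therefore expect no depletion in either arm, and no slowing attributable to it. I might have written that mothers protect their offspring's ribosome supply whatever we do. In fact, I don't know why this driver fails; its location, timing and expression level are all candidates.

Rather than escalating exposure, I need to change the driver. I'll make the tag homozygous with *sun-1p::TIR1*, whose activity covers the germline and early embryo. One treated arm will do: 250 µM for 24 hours from L4, beside untreated mothers. I expect only about a 12% fall in hatchling GFP per area, so I'll follow around 100 larvae per condition over three experiments. Their growth should lag at 2.5-6 hours after hatching, and I'll measure it then, as the gap largely closes during L1.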